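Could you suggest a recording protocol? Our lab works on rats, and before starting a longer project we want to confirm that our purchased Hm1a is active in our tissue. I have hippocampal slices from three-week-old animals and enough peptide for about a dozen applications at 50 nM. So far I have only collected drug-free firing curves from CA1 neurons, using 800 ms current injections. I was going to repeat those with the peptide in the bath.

Set a Schaffer collateral shock that fires each cell about half the time, then leave that intensity untouched during wash-in. Record near −60 mV without blockers, and compare the fraction of ten shocks at 1 Hz that evoke spikes before and afterward. Borderline synaptic responses expose small voltage gains, whereas your long injections could make good peptide look inactive.

In wild-type mouse CA1, expect pyramidal cells and oriens interneurons alike to spike more reliably despite working inhibition. Rats may differ, so check the group change against vehicle recordings of equal duration.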